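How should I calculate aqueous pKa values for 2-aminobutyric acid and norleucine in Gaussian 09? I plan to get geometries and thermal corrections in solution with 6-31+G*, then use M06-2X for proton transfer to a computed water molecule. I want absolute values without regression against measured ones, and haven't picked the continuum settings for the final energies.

With no regression, any error that differs between protonation states stays in your answer. Continuum models invite one, because their cavities never contain all the electron density, and electron-rich species lose the most.

For you, those are the zwitterions and anions. This is probably why the obvious choice, IEF-PCM with UAKS cavities, can make amino acids look about two pKa units less acidic than they are.

Use D-PCM with explicit escaped-charge compensation, which typically trims the error by 0.5–1 unit. The route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, and the extra PCM input is `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. That last keyword requests the compensation, without which the benefit is lost. Resist enlarging the basis or tightening the cavity.

Run water and hydronium the same way, rather than borrowing experimental solvation energies. Then take pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol at 298 K and everything at 1 M.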